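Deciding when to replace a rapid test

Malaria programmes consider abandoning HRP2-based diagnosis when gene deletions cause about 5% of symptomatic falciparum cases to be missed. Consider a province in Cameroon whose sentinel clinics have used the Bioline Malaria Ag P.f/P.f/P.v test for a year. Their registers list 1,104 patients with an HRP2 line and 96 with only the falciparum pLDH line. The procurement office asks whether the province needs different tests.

The customary calculation, 96 divided by 1,200, gives 8%, but assumes that all 96 had falciparum. On this product, most P. malariae and P. ovale infections appear to produce that same solitary line, so a province without deletions could cross the threshold.

Enter the 96 as malaria of undetermined species, and withhold them from both numerator and denominator. Restore only those that PCR identifies as falciparum, genotype them, and base procurement on confirmed deletions. If no blood was kept, sample afresh. Experience differs among laboratories, so verify the cross-reaction locally by comparing lines with PCR species.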